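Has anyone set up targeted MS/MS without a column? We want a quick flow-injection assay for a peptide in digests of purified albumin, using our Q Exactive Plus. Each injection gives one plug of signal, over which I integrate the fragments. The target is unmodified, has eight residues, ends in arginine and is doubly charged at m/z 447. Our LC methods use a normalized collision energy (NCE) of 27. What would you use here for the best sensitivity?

I would expect a direct collision energy of 10-12. The collision cell receives the same ion with or without a column, so what holds in LC-based monitoring should carry over. Small, doubly charged peptides ending in arginine generally need far less than NCE 27 supplies. Yours would receive about 27 × (447 ÷ 500) × 0.9, or 22, and small adjustments around that would probably still overfragment it.

Inject equal plugs, beginning at 10, which is as low as the instrument goes. Go up 2 each time until you are plainly losing signal, and chart the top ten or so fragments plus their sum. Don't wait for a rise and fall. If 10 wins, note that the instrument's limit set your maximum.

Without separation, interference deserves particular care. Find a clean quantifier in the actual digest, use the energy that suits it, and make sure the qualifiers still support ratio checks. Finish with three injections each at that setting and NCE 27. This advice comes from a small base on one Q Exactive Plus, so that check matters.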